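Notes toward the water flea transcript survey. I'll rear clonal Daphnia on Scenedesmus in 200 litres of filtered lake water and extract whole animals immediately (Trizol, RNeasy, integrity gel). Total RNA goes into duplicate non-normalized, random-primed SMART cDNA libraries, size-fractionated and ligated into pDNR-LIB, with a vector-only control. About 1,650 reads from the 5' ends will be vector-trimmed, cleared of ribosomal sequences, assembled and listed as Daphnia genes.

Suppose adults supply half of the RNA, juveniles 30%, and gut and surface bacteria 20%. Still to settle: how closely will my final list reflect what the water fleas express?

Random primers copy RNA whether or not it has a poly(A) tail. An oligo(dT)-primed library would largely exclude bacterial messages, but mine has no such selection, so bacterial RNA will be cloned roughly in proportion to its share.

Removing ribosomal reads won't fix that, because bacterial mRNA stays in. If messages make up a similar fraction of bacterial and animal RNA, roughly a fifth of my remaining reads will be bacterial and will be wrongly listed as Daphnia genes. Their share of assembled entries could differ, depending on how many reads collapse together. Filtering the water doesn't remove gut or surface bacteria, and both duplicate libraries will contain them. The vector-only control can't detect them.

Random priming of total RNA also means that perhaps 80 to 95% of reads will be ribosomal. My 1,650 reads would leave only about 80 to 330, including roughly 15 to 65 from bacteria.

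The list will therefore reflect Daphnia expression poorly. It will be a small sample of abundant adult and juvenile transcripts, mixed with a substantial minority of bacterial genes.

I'll select poly(A) RNA and prime with oligo(dT), which greatly reduces both problems. Before calling anything a Daphnia gene, I'll also compare it with Daphnia, bacterial and algal genomes, leaving ambiguous sequences unassigned. Sequencing one pilot plate will show whether the new library is clean enough to continue.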